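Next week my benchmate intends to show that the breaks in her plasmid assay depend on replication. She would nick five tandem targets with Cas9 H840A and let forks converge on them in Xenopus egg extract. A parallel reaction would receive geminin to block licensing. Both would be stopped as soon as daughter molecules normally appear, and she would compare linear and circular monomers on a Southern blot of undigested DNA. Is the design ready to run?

Yes, it is. Five tandem H840A targets cause trouble in Xenopus egg extract when the question is whether repair finishes, because converging forks collapse efficiently there without detectably completing synthesis. Her experiment ends at the initial break, which comes before repair, so efficient collapse is just what she needs.

In the replicating sample, she can calculate the collapsed fraction as 2L/(L + C), using the linear (L) and circular (C) monomer signals. She should keep all five targets and compare the linear band with and without geminin as planned.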